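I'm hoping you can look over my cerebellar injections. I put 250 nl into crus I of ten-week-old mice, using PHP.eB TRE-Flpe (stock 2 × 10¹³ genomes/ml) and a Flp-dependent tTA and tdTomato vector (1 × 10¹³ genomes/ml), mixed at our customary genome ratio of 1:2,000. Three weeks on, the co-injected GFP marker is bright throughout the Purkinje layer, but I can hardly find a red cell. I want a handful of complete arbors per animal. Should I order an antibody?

Raise the driver first. Bright GFP shows that delivery worked, but 1:2,000 is a hippocampal ratio, at which Purkinje cells rarely make enough Flpe to start the feedback. Aim for 1:30, calculated as (driver titre × volume ÷ dilution factor) ÷ (amplifier titre × volume).

For your stocks, use 6 µl tdTomato amplifier, 2 µl twentyfold-diluted driver and 2 µl marker. Keep that amplifier share, as switching declines steeply with fewer genomes per cell. Cerebellar evidence is thin, so try 1:10 and 1:100 alongside, adjusting just the driver. Activated cells should be visible unstained.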